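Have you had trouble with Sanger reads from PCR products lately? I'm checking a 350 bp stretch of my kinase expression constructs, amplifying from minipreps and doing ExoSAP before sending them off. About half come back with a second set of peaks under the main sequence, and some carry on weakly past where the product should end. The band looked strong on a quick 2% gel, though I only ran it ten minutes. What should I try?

I'd send the minipreps directly, with a primer 50 to 100 bases upstream of the stretch. You don't need PCR here, and about 500 ng of plasmid usually reads 700 bases or more.

Signal past the product's end means a longer template is present, and ExoSAP removes no double-stranded DNA. These are the likely contributors:

- Carried-over plasmid is my first suspect for the read-through, which would match your construct beyond the primer site. Use 0.1 to 1 ng per PCR and about 25 cycles. Alone, it shouldn't give different peaks underneath.
- Leftover PCR primer would explain those peaks by reading from the opposite end, so they would match the reverse complement. Drop primers to 0.2 µM and use fresh ExoSAP, 15 minutes at 37°C and 15 at 80°C.
- A longer side product could cause both symptoms and hide on a ten-minute gel. Run it for 40 minutes, then raise the annealing temperature or cut out the right band.
- With PrimeSTAR GXL, and possibly other enzymes, inward-facing primers can also copy right around the plasmid, giving read-through that looks like carryover. Check a 0.7% gel for a band of plasmid size plus 350 bp, and shorten the extension if it's there.

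BLAST the tail and the secondary calls from a bad trace to narrow down which you have. If direct reads are also mixed, particularly from one point onward, you probably have two plasmids in the prep, so retransform and pick single colonies. If they're mixed throughout, check for a second primer binding site.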